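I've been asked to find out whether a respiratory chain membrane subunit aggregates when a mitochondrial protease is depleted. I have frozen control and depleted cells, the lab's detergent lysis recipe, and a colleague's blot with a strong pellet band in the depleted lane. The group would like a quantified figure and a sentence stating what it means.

I need to split each lysate and sonicate one half before it goes into the centrifuge. My instinct was to ban sonication to protect any aggregates, but then treating the pellet as aggregated would be a mistake. Detergent alone may leave this subunit in material that comes apart readily. Keeping an unsonicated half preserves my view of weak assemblies anyway.

I'll match the lysates at 2 mg/mL, set input aside, and start with eight 5-second pulses on ice, in the lysis detergent. Both halves get 20,000 × g for 15 minutes at 4°C. I'll dissolve washed pellets back to their starting volume in urea and SDS, then quantify pellet over pellet plus supernatant.

How will I know the power is right? A known aggregating matrix protein must stay down in depleted cells, with SOD2 and VDAC extracted.

If the subunit's excess survives, my sentence can say aggregation is supported. If it is released, I'll write "detergent-insoluble but sonication-sensitive." For now, my colleague's blot only lets me write "less extractable."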